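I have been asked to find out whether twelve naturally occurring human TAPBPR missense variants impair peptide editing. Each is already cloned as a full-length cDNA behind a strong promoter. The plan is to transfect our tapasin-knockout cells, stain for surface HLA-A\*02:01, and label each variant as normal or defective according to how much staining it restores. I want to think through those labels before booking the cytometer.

A quick run could label an editing-defective variant normal. Even TN6, a mutant that cannot bind folded MHC-I, rescues as a full-length protein, probably by chaperoning nascent molecules inside the cell. I will therefore fuse each luminal domain to the HLA-G transmembrane domain, which lets it reach the surface and makes rescue sensitive to TN6. With wild type and TN6 in both formats, I will calculate (mutant − vector)/(wild type − vector). TN6 should score high with its native anchor and near zero as a chimera. Only then will I read the chimeric variants' scores as a proxy for editing.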